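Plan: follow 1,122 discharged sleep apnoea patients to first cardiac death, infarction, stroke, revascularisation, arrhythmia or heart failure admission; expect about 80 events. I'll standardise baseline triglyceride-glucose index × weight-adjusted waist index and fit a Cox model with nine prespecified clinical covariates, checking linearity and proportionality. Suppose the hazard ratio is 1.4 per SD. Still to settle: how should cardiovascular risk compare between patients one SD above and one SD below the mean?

Patients one SD above the mean should have about twice the adjusted hazard of a first composite event as those one SD below. They are two SDs apart, so with log-linearity and proportional hazards, the ratio is 1.4² = 1.96. Since only about 7% have an event, the cumulative risk ratio will be similar, at roughly 1.9. With 80 events, a rough 95% interval for the hazard ratio is 1.3 to 3.

Could arrhythmia and heart failure admissions drive the association? That would matter for a claim about infarction or death alone, but both belong to the outcome I defined. I'll report an approximate doubling for the composite.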